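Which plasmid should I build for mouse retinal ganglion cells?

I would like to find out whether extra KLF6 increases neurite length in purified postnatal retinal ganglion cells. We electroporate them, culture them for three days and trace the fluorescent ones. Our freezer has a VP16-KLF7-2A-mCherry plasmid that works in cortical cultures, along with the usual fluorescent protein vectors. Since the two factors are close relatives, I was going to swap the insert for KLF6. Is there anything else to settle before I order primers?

Order primers that keep the KLF6 stop codon, and leave off both 2A-mCherry and VP16. Despite the family resemblance, KLF6 can lose most of its growth effect in the cassette that suits VP16-KLF7. You could get bright red cells with nearly normal neurites and wrongly decide that ganglion cells do not respond.

Put plain KLF6 in a CMV vector, and put EBFP in the same backbone for your control. Mix four parts of either with one part of a separate EGFP plasmid, keeping total DNA equal. Typically about nine in ten green cells or more express both, so you sacrifice under a tenth of the effect, whereas linkage may cost around two thirds. Confirm the overlap by KLF6 immunostaining and adjust the mix if necessary. Then trace at least 200 green neurons per group and compare culture means from three or more litters.

The evidence for this penalty is narrow and comes from rat cortical neurons. To learn whether it holds in retina, run the linked version beside the untagged one.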